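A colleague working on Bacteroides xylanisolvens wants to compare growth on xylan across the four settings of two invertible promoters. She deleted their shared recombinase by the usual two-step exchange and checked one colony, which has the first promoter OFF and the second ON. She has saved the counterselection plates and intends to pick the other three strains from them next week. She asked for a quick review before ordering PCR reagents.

Those plates probably hold more of the same, because deletion freezes whichever arrangement already prevailed. Her existing mutant is the only parent she needs. She should reintroduce the recombinase on a replicating shuttle plasmid, which can even out the orientations and bring rare arrangements within reach. Evidence for this is narrow, so she should first see by PCR that each promoter is plentiful in both directions. She can then withdraw the antibiotic, passage, and identify sensitive colonies. Once confirmed free of plasmid and gene, these relocked clones are the ones worth typing.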